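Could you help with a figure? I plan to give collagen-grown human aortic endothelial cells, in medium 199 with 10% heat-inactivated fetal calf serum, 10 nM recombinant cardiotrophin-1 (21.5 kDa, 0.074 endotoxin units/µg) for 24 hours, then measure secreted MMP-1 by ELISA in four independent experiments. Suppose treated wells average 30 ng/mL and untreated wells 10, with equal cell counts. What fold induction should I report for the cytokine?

The signal begins with whatever stimulates the cells, so the first question is whether endotoxin in the preparation could be responsible. At 21.5 kDa, 10 nM cardiotrophin-1 is 0.215 µg/mL, which brings in about 0.016 endotoxin units/mL, or roughly 2 pg/mL of lipopolysaccharide. Serum supplies the soluble CD14 that helps endothelial cells respond to endotoxin, but substantial activation generally takes hundreds of picograms to nanograms per millilitre. The contamination is around a hundredfold below that range and is very unlikely to triple MMP-1 output.

Once made, MMP-1 leaves the cell mainly as a soluble, inactive proenzyme. Any that becomes activated can bind the collagen coating, complex with TIMPs or be trapped by serum alpha-2-macroglobulin, and so be left in the well or hidden from the antibodies. Losing the same fraction in both groups would leave the ratio unchanged. To turn a true twofold increase into threefold, recovery from untreated wells would have to be a third lower than from treated wells. With identical coating and serum, and most of the protein remaining latent, such a difference is unlikely.

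The collected medium then reaches the ELISA, where serum could add a background to both readings. A background of 2 ng/mL would shift the ratio to 28/8, or 3.5, but a human-specific assay should detect little in 10% calf serum, and a medium blank accounts for it. With equal medium volumes and equal cell counts, the concentrations can be compared directly.

The figure should report a threefold induction of secreted MMP-1 by cardiotrophin-1 (30 versus 10 ng/mL, a 200% increase) at 10 nM for 24 hours. The axis should refer to MMP-1 protein in the medium, since that is what the ELISA measures.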